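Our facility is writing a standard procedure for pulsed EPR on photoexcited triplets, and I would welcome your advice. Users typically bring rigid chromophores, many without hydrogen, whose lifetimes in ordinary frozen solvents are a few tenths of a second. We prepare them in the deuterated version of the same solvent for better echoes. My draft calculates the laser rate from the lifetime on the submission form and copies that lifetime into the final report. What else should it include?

A report produced that way could quote too short a lifetime and describe the sample as fully recovered between flashes when it was not. Deuterating the glass can slow the triplet's return to the ground state as well as its spin relaxation. Molecular and matrix decay rates add, and when they total only a few per second, a matrix term near 1 s⁻¹ is a substantial share. Hydrogen-free chromophores are not exempt, since having few decay routes of their own lets the surroundings compete.

I would write the procedure like this.

1. Screen the submitted lifetime. Values around 100 ms or longer are sensitive. At 10 ms, expect a change of only about 1%. Expect little change, too, if thermally activated return to the excited singlet dominates.

2. For sensitive samples, multiply the submitted value by 1.3 to 1.4. Label this as provisional, because its generality across compounds, solvents and temperatures is not established.

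3. Choose an acceptable surviving fraction r and calculate f ≤ 1/[τ ln(1/r)]. For 1%, flashes must be about 4.6 lifetimes apart.

4. Working comfortably below that rate, record the echo against delay after the flash in the actual deuterated sample, spanning five or more expected lifetimes. Make this step mandatory.

5. Separate the initial polarization decay from the later absorptive decay in the fit. The latter gives the lifetime as long as spin–lattice relaxation is much quicker.

6. Update the laser rate, then repeat at half that rate. The signal per shot and the lifetime should both agree. Otherwise, slow down further.

7. Report the new lifetime with the matrix and its isotopic composition, and tell users to match both in optical comparisons.

Users who want to attribute a change to deuteration should supply identically prepared samples in both solvents and calculate Δk = 1/τ_H − 1/τ_D, since residual oxygen and glass quality may also contribute.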